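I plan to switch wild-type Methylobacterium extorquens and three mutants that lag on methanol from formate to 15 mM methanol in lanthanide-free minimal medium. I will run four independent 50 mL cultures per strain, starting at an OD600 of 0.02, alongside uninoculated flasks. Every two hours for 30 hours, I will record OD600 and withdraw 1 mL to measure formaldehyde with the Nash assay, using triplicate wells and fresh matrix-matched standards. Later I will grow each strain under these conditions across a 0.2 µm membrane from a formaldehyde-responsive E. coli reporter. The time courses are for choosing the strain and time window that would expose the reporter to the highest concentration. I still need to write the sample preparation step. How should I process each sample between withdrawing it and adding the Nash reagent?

The reporter will sit behind a 0.2 µm membrane, so what matters is the formaldehyde dissolved in the medium. A withdrawn millilitre also contains cells, with their own formaldehyde, both free and reversibly bound to cofactors and protein. Heating whole culture with Nash reagent could release some of that and would add turbidity that varies with growth. A mutant that retains formaldehyde could then look like one that releases it. The internal pool is probably small at these densities, but I have no reason to include it, which rules out lysis or acid extraction of whole culture.

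The cells also keep working after withdrawal. They have methanol available and can either make or consume formaldehyde while a tube waits, probably at different rates in the mutants and wild type. Separation therefore needs to be prompt. A quick spin would do, but filtration takes seconds and uses the same cutoff as the later experiment.

Could the filtrate lose anything I want? Formaldehyde in water is almost entirely the small hydrated form, which should pass a low-binding filter freely and has little tendency to evaporate from a capped tube. It converts back readily during the Nash reaction. Minimal medium should contain too little protein to need precipitation, and neither methanol nor leftover formate gives appreciable Nash colour. The matrix-matched standards cover salt effects, and the uninoculated flasks cover background from the medium.

Sixteen withdrawals will remove about a third of each culture, which may change aeration somewhat. All strains get the same treatment, though, and I am choosing a strain and a broad window, so I don't expect that to alter the choice.

I am confident that ordinary cell-free medium is the right sample. I will pass each 1 mL immediately through a small 0.2 µm PES syringe filter into a capped tube on ice, handling standards and uninoculated samples identically. At that same time point, I will dispense the filtrate into triplicate wells and add the Nash reagent.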